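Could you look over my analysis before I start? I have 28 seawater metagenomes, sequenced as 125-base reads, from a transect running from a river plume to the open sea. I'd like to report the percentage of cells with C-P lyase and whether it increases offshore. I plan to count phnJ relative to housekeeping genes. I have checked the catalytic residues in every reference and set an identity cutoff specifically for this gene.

The most valuable change is to count phnI and phnM alongside phnJ. Even with your precautions, phnJ can come out roughly ten times higher than a gene it cannot work without, and slope the other way. Your residue check validates the references, but a read of about 40 amino acids may still belong to a different protein. Such background would matter most where carriers are scarce and could flatten your gradient.

1. Confirm that the three genes occur together in marine reference genomes. Record the mean copies per carrier, especially for phnM, which can have extras.

2. Search for each separately. Divide its hits by its length and mean copy number, then divide by the mean hits per length of several universal single-copy genes. Multiply by 100 for a percentage.

3. Compare the partners at every station. Their ratios should sit near one, with counting error and the spread among single-copy genes as your rough tolerance.

4. Tabulate best-hit taxonomy by gene for plume, shelf and offshore water. Distrust any lineage that is plentiful for one subunit and absent for another, and recalculate from lineages that all three support.

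5. Pursue any excess. Raise the identity cutoff, search suspect reads against a general protein database, look for pileups on one reference segment, and inspect neighboring genes in assemblies. A correction that works will draw the estimates together.

6. Test the offshore trend gene by gene, and claim it only if all agree. Two against one is not enough, since two genes can attract the same suspect lineages.

7. If they still differ, publish all three and provisionally lean toward the lower estimates with sensible taxonomy.

False matching is an inference, and thin references could instead depress the lowest gene, so let your own data identify the outlier. Describe the final percentage as genetic capacity, since it does not measure activity.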